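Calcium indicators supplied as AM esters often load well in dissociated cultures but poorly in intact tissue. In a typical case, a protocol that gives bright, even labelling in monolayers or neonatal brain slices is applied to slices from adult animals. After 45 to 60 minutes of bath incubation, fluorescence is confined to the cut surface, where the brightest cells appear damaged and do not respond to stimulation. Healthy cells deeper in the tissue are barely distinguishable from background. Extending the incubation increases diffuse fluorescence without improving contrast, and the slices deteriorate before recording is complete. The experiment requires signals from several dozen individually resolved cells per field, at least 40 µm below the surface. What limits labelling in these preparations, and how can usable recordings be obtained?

The main limit is dye delivery. AM esters are hydrophobic and poorly soluble, so they are taken up and cleaved by the first cells and debris they meet. Adult tissue, with its tighter extracellular space, myelin and denser matrix, lets little intact ester through, and mature neurons also load less readily. Longer incubation mostly adds background while the slice ages.

The most direct solution is to inject dye below the surface. Dissolve Cal-520 AM or Oregon Green BAPTA-1 AM in DMSO containing 20% Pluronic F-127, dilute to 0.5 to 1 mM in HEPES-buffered saline and filter. Eject it from a 2 to 4 MΩ pipette, 50 to 100 µm deep, at about 5 to 10 psi for one to two minutes, reducing pressure if the tissue distorts. Allow 45 to 60 minutes before imaging. Each injection typically labels a region a few hundred micrometres across.

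Slice health and optics also matter. An NMDG protective recovery step improves adult neuron survival, and continuous oxygenation during loading is essential. Use two-photon imaging if possible, or confocal at around 40 to 60 µm, because widefield signals at that depth are swamped by out-of-focus light.

To distinguish these problems, inject one slice and bath load its neighbour, then challenge both briefly with 20 to 30 mM potassium. Deep responses only after injection confirm a delivery problem. Swollen or shrunken, unresponsive cells in both implicate the slicing, while a diffuse response without cell outlines suggests inadequate optical sectioning. Astrocytes often load best, so brightness alone is a poor guide to finding neurons.

Where two to four weeks of preparation is acceptable, AAV-delivered GCaMP avoids loading altogether, as does a transgenic line. This is the better choice for defined cell types or a long experimental series, and soma-targeted versions reduce neuropil contamination. With either dye or GCaMP, subtract the local neuropil signal so that shared background is not mistaken for synchronous activity.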